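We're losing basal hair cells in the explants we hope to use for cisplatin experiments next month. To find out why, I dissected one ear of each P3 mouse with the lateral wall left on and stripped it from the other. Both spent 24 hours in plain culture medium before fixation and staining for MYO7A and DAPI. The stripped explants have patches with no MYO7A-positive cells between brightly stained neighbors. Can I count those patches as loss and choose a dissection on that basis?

A quick average over each whole explant would understate damage concentrated at the base, so keep the regions separate. Otherwise, your reading is sound. Missing MYO7A becomes misleading after roughly a day in high-dose cisplatin, which can deplete the marker in intact cells, probably by halting protein synthesis. Survival then has to be scored from phalloidin and nuclei. Your cultures saw only plain medium, so you can count the stain you have in the ordinary way.

1. Code the image files and crop away the lateral wall so that the scorer cannot tell which dissection was used.
2. Choose basal, middle and apical segments at fixed positions along each cochlea. Set those positions in advance, so that striking patches do not steer the sampling.
3. Use stacks that cover the full depth of the hair cells. Exclude a segment only if it cannot be read, for example because it folded during mounting. Keep damaged stretches, since damage is what you are comparing.
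4. Count each MYO7A-positive cell once, using DAPI to separate touching cells. Keep inner and outer hair cells in separate columns, and treat gaps in the rows as loss.
5. Measure the length of each segment along the inner hair cell row. Divide the count by that length in micrometers and multiply by 100.
6. For each mouse and region, subtract the density in the stripped ear from the density in the other ear. Report the mean paired difference and its confidence interval, with mice as the replicates.
7. Adopt the dissection that retains more basal hair cells and gives consistent counts, provided that its explants lie flat enough to image.

If the stripped ears consistently come out lower, conclude that stripping costs you hair cells, and leave the wall attached in future preparations.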